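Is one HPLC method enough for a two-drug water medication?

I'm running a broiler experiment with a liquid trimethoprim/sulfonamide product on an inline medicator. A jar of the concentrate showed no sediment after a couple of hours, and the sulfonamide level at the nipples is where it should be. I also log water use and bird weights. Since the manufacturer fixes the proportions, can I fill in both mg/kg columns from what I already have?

You can fill in only the sulfonamide column. The manufacturer's proportions can change drastically between the concentrate and the bird. It is possible to have nearly all the sulfonamide and only about one part in twenty of the intended trimethoprim. Precipitation is the likely reason, but your jar cannot exclude the problem, because the shortfall can precede visible sediment, even with solvent-based products.

Set up the trimethoprim assay. Collect from several nipples and the concentrate just before each refill, then at roughly 1, 4, 8 and 12 hours, and test everything for both drugs. For each column, add up nipple mg/L × L/kg drunk across the day's intervals.

If trimethoprim alone stays low, look at its concentrate result. A low value points to the tank, while a normal one points downstream. Try a thinner concentrate with a higher medicator setting, or a different product, and measure again.

There isn't much evidence across formulations, so yours might do better. Until you know, put "not determined" and footnote the nominal dose as a possibly large overestimate.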